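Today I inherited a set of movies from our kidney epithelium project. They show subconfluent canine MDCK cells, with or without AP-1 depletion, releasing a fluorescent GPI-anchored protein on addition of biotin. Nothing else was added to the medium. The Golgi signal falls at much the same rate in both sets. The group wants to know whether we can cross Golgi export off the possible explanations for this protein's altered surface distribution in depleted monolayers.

I cannot cross it off yet. A Golgi can empty on time while sorting badly, because microtubule-dependent tubules can carry cargo away when AP-1 is missing. That evidence is mainly from HeLa cells, so I must test whether it applies to dog epithelium.

I need four groups: control and depleted cells, each with vehicle or nocodazole. I will start with 10 µM for four hours before biotin and maintain it during two hours of imaging. Since some microtubules may resist the drug, I will stain tubulin, check for scattered stacks and make sure controls still export.

After masking all stacks and assessing arrival separately, I will fit the falling phase to F(t) = A·exp(−t/τ) + C. If τ(depleted)/τ(control) is consistently greater in nocodazole across independent experiments, I have evidence for a masked role in microtubule-independent export, though no estimate of its normal share.

The carriers matter especially for our surface phenotype. In vehicle-treated cells, I will co-release VSVG, confirm that controls keep the cargoes apart, and see whether depletion produces extra tubules containing both.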